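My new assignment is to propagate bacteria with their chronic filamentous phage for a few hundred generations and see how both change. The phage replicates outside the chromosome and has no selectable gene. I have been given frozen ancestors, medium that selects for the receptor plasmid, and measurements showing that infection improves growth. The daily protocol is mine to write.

I should add roughly 1% uninfected ancestor at every passage and test directly for phage. Left to inheritance, the infection could vanish from most lines, probably because some daughters get no phage genome. Better growth and a retained receptor do not guarantee otherwise.

That means raising a fresh overnight culture from frozen stock for each passage, in the same medium. Each well gets 196 µl of medium, 2 µl of the preceding culture and 2 µl of hundredfold-diluted ancestor. I will correct for unequal densities so that added cells divided by all inoculated cells stays near 0.01. Controls need the same immigration.

I don't know the smallest dose that works for this phage, so I will pilot several, including none, and adopt the lowest that retains it.

A fast-growing line may already be phage-free. Every five passages and at the finish, I will spot 2 µl of filtrate from all lines on ancestor in 0.7% agar, then use PCR to look for residual genomes in the negatives.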